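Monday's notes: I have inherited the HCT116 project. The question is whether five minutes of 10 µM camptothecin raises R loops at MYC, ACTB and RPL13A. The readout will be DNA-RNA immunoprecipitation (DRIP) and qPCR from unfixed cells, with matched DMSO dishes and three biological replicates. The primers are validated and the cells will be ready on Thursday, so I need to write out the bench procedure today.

Ordinarily I would lyse instantly to catch a brief response, but here that could erase it. SDS denatures drug-trapped topoisomerase I before it reseals DNA, leaving nicks that probably let neighboring hybrids unwind. My DMSO dishes would largely escape this, so even identical handling would underestimate induction. Above all, I must let the DNA reseal before lysis.

1. At five minutes, I will aspirate the drug and rinse with prewarmed PBS.
2. Every dish will get 15 minutes in drug-free medium at 37°C. I will stagger dishes to keep that interval identical and report it with the pulse length.
3. I will aspirate, add SDS/proteinase K buffer at room temperature, and scrape.
4. After extraction and fragmentation, I will add a hybrid-containing spike-in and immunoprecipitate.
5. I will calculate normalized signal as locus percent input divided by spike-in percent input. Induction is the treated value divided by the DMSO value.

I will include RNase H controls for specificity, although neither they nor the spike-in can expose extraction losses.

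The mechanism is inferred, and the timing has support only at selected loci, so I want three checks.

First, I will compare immediate lysis with recovery, which should give larger gains.

Second, I will measure cleavage complexes in parallel dishes, before and after recovery. That means lysing in 1% SDS without proteinase K, sonicating, and precipitating protein-linked DNA on ice with 0.1 volume of 2.5 M KCl. I will wash and deproteinize the pellet, then quantify my three loci. If enrichment lingers, I will try further intervals and take the shortest that approaches baseline, because hybrids may decay too.

Third, I will crosslink at the end of the pulse for R-ChIP, using cells expressing catalytically inactive RNase H1. A gain seen there and after recovery, but missed with instant lysis, would point to extraction loss.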